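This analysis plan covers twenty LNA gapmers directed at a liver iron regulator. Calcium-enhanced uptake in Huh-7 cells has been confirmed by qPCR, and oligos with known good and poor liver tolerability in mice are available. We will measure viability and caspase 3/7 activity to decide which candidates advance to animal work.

The usual choice would be standard DMEM plus calcium, but glucose lets hepatoma cells survive mitochondrial injury, muting toxicity. We will instead force oxidative metabolism using glucose-free DMEM containing 10 mM galactose, 10% FBS and 9 mM added CaCl₂, dosing up to 3 µM for two to five days. Background-subtracted signals will be divided by those of oligo-free cells in identical medium. Concentration-dependent death or caspase activation will flag a candidate, provided untreated cells stay healthy. Because supporting evidence is limited, our reference oligos must separate before we interpret anything.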